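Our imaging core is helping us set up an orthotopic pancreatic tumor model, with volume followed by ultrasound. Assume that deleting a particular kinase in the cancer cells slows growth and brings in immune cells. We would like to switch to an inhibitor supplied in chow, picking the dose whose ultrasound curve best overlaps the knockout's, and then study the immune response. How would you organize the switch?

Use ultrasound to nominate a dose, then test that dose immunologically. Volume cannot tell you why a tumor is smaller, and medicated chow exposes the whole animal, whereas your deletion is confined to cancer cells.

In subcutaneous Lewis lung carcinoma, acriflavine and Ago2 deletion slow growth alike, yet leukocytes fall with the drug and rise with deletion. Only the deletion relies on adaptive immunity. Experience differs from lab to lab, and whether your inhibitor behaves similarly is an open question, so start with these checks.

Collect plain-chow, inhibitor and knockout tumors on identical days, weigh the tissue, and count CD45+ cells per milligram. Try about five days into feeding and 17 days after implantation, adjusting for your model's pace. Then image growth in immunocompetent and Rag2-deficient hosts, comparing medicated with plain chow and knockout with wild-type cells in each.

Make the switch if infiltration shifts in the same direction and removing adaptive immunity affects both benefits alike. Failing that, continue the immune work with the edited cells.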